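Seeing little fat in a larval fly gut a day after inhibiting dynamin, a hasty reader would decide that this trafficking protein is unnecessary for lipid export. In fact, trapped fat fills the cells within hours. It later recedes, possibly because the gut also stops taking lipid in.

A mouse testis examined a week after an induced gene deletion can mislead as badly. Most surviving target cells still contain the protein, suggesting poor deletion, when the cells that lost it have simply died. In both tissues, later events remove the traces of the first, so the sampling time must be found from a time course.

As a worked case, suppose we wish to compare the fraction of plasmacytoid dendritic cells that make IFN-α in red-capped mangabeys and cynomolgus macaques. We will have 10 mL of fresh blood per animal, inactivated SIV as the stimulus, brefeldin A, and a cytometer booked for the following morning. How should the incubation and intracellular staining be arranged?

Again a stimulus is followed by a single, distant reading. Stored cytokine corresponds to the droplets or the deficient cells, and secretion is what removes it. If we let the response develop for eight hours before blocking secretion, a species with a short burst could appear to have none. There is one useful difference: brefeldin A halts the loss, so its addition is the time to optimise, and the morning booking can stand.

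In sooty mangabeys and rhesus macaques, induction is already strong at two hours and the mangabey response ends sooner, so the block belongs at about two hours. Their relatives may behave alike, but this needs checking. Process blood immediately, since delay reportedly impairs sooty mangabey cells. Measure IFN-α mRNA without brefeldin A at 2, 4, 8 and 18 hours. In parallel wells, add 10 µg/mL at 2, 4 or 8 hours and stain at eighteen. For both species, adopt the time that catches the shorter response.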